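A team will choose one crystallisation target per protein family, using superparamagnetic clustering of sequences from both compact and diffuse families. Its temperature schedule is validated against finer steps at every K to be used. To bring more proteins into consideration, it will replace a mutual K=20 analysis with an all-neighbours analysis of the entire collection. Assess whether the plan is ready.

Model answer. Coarse temperature sampling might seem the danger, but the schedule is already validated.

The weakness is that a limit lifted to include outsiders is lifted for insiders too. Extra connections can degrade existing groups, probably by softening the divisions between them. Here, well-defined families could become mixed, so that one loses its target to another. Distrusting only the newly included proteins would not prevent this.

The plan should change, because sequences already clustered can generate most of the additional errors at high K, while new ones are mainly placed well. The team should begin at K=2, fix the membership of clusters that melt without subdividing, and substitute one central sequence for each. It should cluster these with the remainder at K=6, repeating at 20, 64 and all neighbours. As the error split rests on little evidence, it should also score shared, gained and lost proteins against known families in the fixed-K runs before selecting targets.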